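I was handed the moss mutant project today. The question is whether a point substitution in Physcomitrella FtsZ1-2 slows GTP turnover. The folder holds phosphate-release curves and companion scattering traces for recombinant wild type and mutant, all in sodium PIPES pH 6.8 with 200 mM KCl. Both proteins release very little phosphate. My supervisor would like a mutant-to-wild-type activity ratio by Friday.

Before dividing these rates, I need a wild type that works. FtsZ hydrolyses GTP at the contacts between assembled subunits, and this isoform aggregates at pH 6.8. The salt is unhelpful too, and the PIPES brings inhibitory sodium. My ratio might merely compare how much of each protein escaped precipitation.

I'll remake both in glycine at pH 9.5 from lysis, with modest KCl, magnesium and glycerol, adding 0.5 mM GDP while the tags come off. The decisive change is the reaction mix: 37.5 mM glycine brought to pH 10 with KOH, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

I'll use 7.5 µM protein and 5 mM GTP at 25 °C. Turnover is the phosphate slope, minus a protein-free blank, divided by protein concentration. Wild type should manage only about 0.2–0.4 per minute, so I need long time courses.

I can't assume that the mutant stays dissolved, so I'll spin an aliquot, measure the supernatant, and look for GTP-dependent filaments. Then I can report a ratio, labelled as measured at pH 10.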